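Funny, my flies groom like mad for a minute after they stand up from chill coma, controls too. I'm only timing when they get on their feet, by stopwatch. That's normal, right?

Yes, that's normal. Flies commonly groom as they come round from cold or anaesthesia, and after ordinary handling too, so seeing it in your controls fits. It happens after your endpoint, so it doesn't affect your recovery times.

Keep stopping the clock the first time each fly stands upright on its legs, without waiting for it to walk, since a recovered fly can stay put and groom for quite a while. If one starts rubbing its legs while still on its back, keep timing until it's up, and avoid tapping the vial, which can prompt it to stand early.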